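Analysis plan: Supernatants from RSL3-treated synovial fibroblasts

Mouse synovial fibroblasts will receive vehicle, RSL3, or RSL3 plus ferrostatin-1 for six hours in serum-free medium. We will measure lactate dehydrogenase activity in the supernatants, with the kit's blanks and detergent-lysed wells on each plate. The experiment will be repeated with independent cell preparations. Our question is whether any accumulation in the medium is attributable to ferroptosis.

The analyte is lactate dehydrogenase, a preformed cytosolic enzyme that escapes through damaged membranes. Rescue to vehicle levels can mislead for prostaglandins, whose basal production ferrostatin-1 can suppress, and oxylipins can also appear to rise when cells stop consuming them. Neither process governs this enzyme's leakage, so the three planned groups suffice.

We will subtract blanks, express activity as a percentage of total lysis, and compare groups by ANOVA, blocking by preparation and reporting confidence intervals. An RSL3-induced increase that ferrostatin-1 returns to vehicle levels will be interpreted as ferroptotic membrane damage.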